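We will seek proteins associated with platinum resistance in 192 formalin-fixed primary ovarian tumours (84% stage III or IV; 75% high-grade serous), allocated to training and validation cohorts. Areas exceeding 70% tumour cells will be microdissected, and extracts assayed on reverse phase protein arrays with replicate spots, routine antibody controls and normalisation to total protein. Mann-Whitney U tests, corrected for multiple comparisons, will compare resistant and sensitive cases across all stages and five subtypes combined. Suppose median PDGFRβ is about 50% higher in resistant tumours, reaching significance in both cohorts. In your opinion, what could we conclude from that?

Pooling stages and subtypes deserves a look first, because early-stage tumours are rarely classed as resistant and might also contain less PDGFRβ. That imbalance would recur in both cohorts, so validation would not remove it. However, only 16% of your cases are early stage. Even if they were all sensitive and had the lowest values, they would shift the sensitive median by roughly ten percentile points, or perhaps 15–25% with a typical spread of protein levels. Subtype could add to this, but three quarters are high-grade serous, and the remainder includes both responsive and resistant types. Case mix is therefore unlikely to create the whole 50% difference.

The source of the signal also matters. PDGFRβ is abundant in fibroblasts and pericytes, and your dissected areas can still contain nearly 30% non-tumour cells. If the signal were mainly stromal, 15% versus 23% stroma could give your result, and total protein normalisation would not correct for it. That is plausible, but it would explain the association without making it false.

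You could reasonably conclude that higher PDGFRβ in tumour-rich tissue is reproducibly associated with platinum resistance in this population, making it a credible candidate biomarker. You would not yet have shown that it causes resistance, comes from the cancer cells, applies to every subtype or predicts individual outcomes usefully. I would expect the association to persist in advanced high-grade serous cases, and would report that subset alongside immunohistochemistry to locate the protein.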